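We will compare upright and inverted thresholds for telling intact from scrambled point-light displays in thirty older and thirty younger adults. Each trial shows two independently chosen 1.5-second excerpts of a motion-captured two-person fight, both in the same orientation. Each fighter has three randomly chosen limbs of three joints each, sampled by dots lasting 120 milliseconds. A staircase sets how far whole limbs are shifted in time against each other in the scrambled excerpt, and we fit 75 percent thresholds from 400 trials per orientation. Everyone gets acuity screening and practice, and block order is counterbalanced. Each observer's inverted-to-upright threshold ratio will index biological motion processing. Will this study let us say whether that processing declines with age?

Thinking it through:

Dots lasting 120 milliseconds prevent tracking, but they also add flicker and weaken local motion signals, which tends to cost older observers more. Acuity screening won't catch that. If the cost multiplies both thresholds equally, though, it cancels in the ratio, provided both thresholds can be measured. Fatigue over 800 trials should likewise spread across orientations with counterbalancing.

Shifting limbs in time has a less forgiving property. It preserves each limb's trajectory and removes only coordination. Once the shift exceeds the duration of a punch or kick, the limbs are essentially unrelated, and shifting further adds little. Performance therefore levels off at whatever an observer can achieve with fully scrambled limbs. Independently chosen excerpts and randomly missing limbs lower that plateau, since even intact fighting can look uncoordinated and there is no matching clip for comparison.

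Preserving each limb raises a more basic question, too. If the scrambled fighters still look like people, will upright viewing help anyone tell them from intact ones? One could argue that it should, since coordination is a whole-body property, so logic alone leaves this open.

It took experiment to show that shifting whole limbs usually produces almost no inversion cost. The cost appears when the joints inside a limb fall out of step, and inverted thresholds are then about twice the upright ones. Possibly only broken limbs stop the figure looking human. With your scheme, younger adults would have little advantage for older adults to lose.

I therefore doubt that this version can reveal a decline, though the evidence behind that doubt is limited. Have the staircase control timing differences among each limb's three joints, reusing the same three offsets in shuffled order across limbs. Pilot a few people of each age, checking that the younger ones show the cost and that the older ones can exceed 75 percent upside down.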